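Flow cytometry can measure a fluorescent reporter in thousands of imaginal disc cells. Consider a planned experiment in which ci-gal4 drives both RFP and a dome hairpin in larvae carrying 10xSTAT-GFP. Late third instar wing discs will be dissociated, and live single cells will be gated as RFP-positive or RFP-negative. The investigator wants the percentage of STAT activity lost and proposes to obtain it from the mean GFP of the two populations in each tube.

Compare each gate with the same gate from separate driver-only discs. The RFP-negative cells in the experimental tube spent their development beside the knockdown cells. Since JAK/STAT restricts expression of its ligand Unpaired, anterior dome RNAi increases the ligand supply and raises posterior signalling above normal. Some posterior tissue even becomes ectopic wing. Dividing one gate by the other exaggerates the inhibition and hides this response, and dissociation removes the anatomy that would have given it away.

1. Raise larvae carrying ci-gal4, RFP and the reporter, without the hairpin, alongside the experimental animals. Match temperature and stage.
2. Dissociate both genotypes in the same session, and keep detector settings and gates fixed. Use discs lacking the reporter to measure autofluorescence, and subtract it.
3. Divide experimental RFP-positive GFP by control RFP-positive GFP. The percentage lost is 100 × (1 − this ratio). Treat independent preparations as the replicates.
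4. Divide experimental RFP-negative GFP by control RFP-negative GFP, and report this as the response of the untargeted cells.
5. Keep some discs of each genotype intact, and image GFP and Nubbin at identical settings. Reject the posterior as a baseline if it is brighter than in controls or contains ectopic Nubbin. It can serve for a given driver and stage only if it matches.
6. To inhibit the anterior without ectopic wing, replace the hairpin with UAS-domeΔCYT and raise the cross at 25 °C. This truncated receptor is regarded as a gentler inhibitor, so confirm that GFP falls in the RFP-positive gate.
7. If dome RNAi is essential, coexpress the truncated receptor to prevent the ectopic tissue. Choose a hairpin against the deleted intracellular region, such as VDRC 106071, so that the transgene is spared.

For whichever genotype is chosen, report two values, one per gate, each relative to the driver-only preparation.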